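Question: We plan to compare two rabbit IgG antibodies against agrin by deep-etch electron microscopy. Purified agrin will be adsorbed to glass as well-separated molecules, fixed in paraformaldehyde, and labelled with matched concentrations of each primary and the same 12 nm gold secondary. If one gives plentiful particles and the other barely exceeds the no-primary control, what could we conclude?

Best answer: Few particles on a matrix protein raise the question of whether a bulky probe could get to it, since anything screened from a reagent tends to look absent. In kidney sections, gold secondaries can barely label agrin despite strong fluorescence, probably because the dense basement membrane impedes them. There you would add an unconjugated bridging antibody and direct the gold against its species.

That explanation requires a meshwork around the target, however, and your molecules lie singly on glass. The gold has nothing to penetrate, and the successful antibody would show that it both works and arrives.

Take the ordinary reading: the second primary binds poorly to agrin as you have adsorbed and fixed it. Keep the two-layer procedure, and choose the better antibody for this preparation.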